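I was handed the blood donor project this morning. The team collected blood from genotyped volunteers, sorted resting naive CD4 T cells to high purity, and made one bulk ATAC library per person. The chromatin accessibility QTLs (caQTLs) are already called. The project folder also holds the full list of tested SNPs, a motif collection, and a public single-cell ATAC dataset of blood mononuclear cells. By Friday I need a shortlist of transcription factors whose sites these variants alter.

Do I need that single-cell dataset? I would if these libraries came from unsorted mononuclear cells. A B cell factor's signal could then be swamped by variants in T cell and monocyte peaks, and I would test each cell type's regions separately, drawing both caQTLs and controls from within them.

But the sorting happened before library preparation. These peaks all come from one resting population, so there are no other lineages' peaks to remove. I will run the ordinary pooled test.

My controls will be the tested, non-associated SNPs across all peaks. For each motif, I will take the difference between allele scores and count absolute differences above 2 as alterations, then check that nearby cutoffs give a similar list. Fisher's exact test will tell me whether caQTLs alter the motif more often than controls do. I will adjust for the number of motifs and merge lookalikes.

Friday's shortlist should name motif families, since naming individual proteins would take binding or perturbation evidence.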